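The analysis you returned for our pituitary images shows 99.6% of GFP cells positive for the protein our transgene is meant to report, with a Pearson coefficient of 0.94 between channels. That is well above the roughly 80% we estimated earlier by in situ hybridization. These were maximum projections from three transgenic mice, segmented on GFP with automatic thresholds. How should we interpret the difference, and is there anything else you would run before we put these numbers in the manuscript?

I wouldn't report those numbers yet. Protein can outlast mRNA and in situ hybridization can miss weak cells, but a Pearson coefficient of 0.94 is suspiciously high for two independent labels. The analysis needs these checks, starting with the likeliest problem:

- The channels may share signal through bleed-through or secondary cross-reactivity. Image a transgenic section with the target primary omitted and everything else unchanged. If GFP cells still appear in the target channel, switch to sequential acquisition, a far-red dye and cross-adsorbed secondaries. Run the reciprocal single stain too.
- The antibody may bind the reporter itself. Even a start codon insertion can leave native residues fused to GFP, making overlap automatic despite clean single stains. Compare the staining pattern with nontransgenic pituitary, sequence the 5′ UTR to GFP junction and check it against the immunogen. Test any fusion by staining transfected cells.
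- Maximum projections merge neighboring cells in tightly packed pituitary. Rescore single planes or 3D volumes, segmenting on DAPI.
- Automatic thresholds may count background as positive or select only the brightest GFP cells. Set cutoffs from nontransgenic tissue and target-negative cells.

The quickest check today is to inspect the raw planes. Identical subcellular detail in both channels suggests crosstalk or a fusion. Then rotate one channel by 90 degrees within a tissue-filled field and rescore to estimate chance overlap.

For the manuscript, count about 200 cells per mouse blind, and report both the fraction of GFP cells with the protein and the reverse, per animal. I'd drop Pearson, which doesn't measure cell identity. If all these checks are clean and the figure stays high, report it alongside the in situ estimate. If the antibody binds the reporter, discard the overlap and use an antibody or probe against a region the transgene doesn't express.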